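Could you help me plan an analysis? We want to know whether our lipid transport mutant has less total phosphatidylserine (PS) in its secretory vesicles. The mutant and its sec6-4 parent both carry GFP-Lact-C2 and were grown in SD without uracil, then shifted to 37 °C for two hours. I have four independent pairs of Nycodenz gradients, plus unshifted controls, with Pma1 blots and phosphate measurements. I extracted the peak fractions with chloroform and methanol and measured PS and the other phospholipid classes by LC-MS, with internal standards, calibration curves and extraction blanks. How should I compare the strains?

Most people would first express PS as a share of total phospholipid and divide the mutant's value by the parent's. For your data, that is correct.

Such a ratio misleads when the readout is Lact-C2 fluorescence on intact vesicles. Even vesicles without PS give a signal there, especially after growth in synthetic medium, so a matched cho1Δ value has to be subtracted. Your cells carry the probe, but your numbers come from mass spectrometry of extracted lipids. Probe fluorescence contributes nothing to them, and you need no extra strain.

1. Confirm that the fractions you extracted contain a phospholipid peak that coincides with Pma1 and is missing from the unshifted controls. Use equivalent fractions for both strains.

2. Inspect the extraction blanks for contamination or carryover, and check that your samples fall within the calibrated range.

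3. Convert peak areas to molar amounts using the internal standard and calibration for each class. Sum the species within each class, applying the same inclusion rules to every sample.

4. Calculate mol% PS as 100 × PS / total phospholipid. This allows for differences in how much vesicle membrane you recovered.

5. Divide the mutant's mol% PS by the parent's within each of the four pairs. Take the result at face value, so that a ratio of 0.8 would mean one-fifth less PS per phospholipid.

6. Average the logarithms of the four ratios, calculate a 95% confidence interval using the t distribution with three degrees of freedom, and convert back. Show the individual ratios too. Repeat injections of an extract do not count as independent preparations.

If the interval lies below one, you have evidence that the mutant's vesicles contain less PS. Describe the result as total vesicle PS, since extraction pools the two leaflets and cannot show which side the lipid faced.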